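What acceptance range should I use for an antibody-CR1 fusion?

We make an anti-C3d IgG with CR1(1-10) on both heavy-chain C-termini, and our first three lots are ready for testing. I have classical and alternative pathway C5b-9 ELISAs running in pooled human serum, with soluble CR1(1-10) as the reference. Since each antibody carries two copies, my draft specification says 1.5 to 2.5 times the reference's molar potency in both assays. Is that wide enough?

Best answer: Give each pathway its own range, and center the alternative-pathway range much higher. Calculate R = IC50(monomer) / IC50(fusion) from the same plate, using moles of intact protein and identical serum dilution. For your format, expect about 6 to 12 in the alternative pathway and about 2 in the classical pathway.

Counting copies probably fails because alternative-pathway convertases form on clustered C3b. Once one CR1 unit binds, its tethered partner can catch a neighboring C3b. Classical convertases are built on C4b and seem to benefit less. Your draft would therefore reject a good lot, while a damaged lot with R near 2 in both assays could pass.

Start with 4 to 15 for the alternative pathway and 1 to 3 for the classical pathway. These limits are judgments, so replace them with the mean of log R plus or minus three standard deviations once you have enough independent runs of verified lots. If an alternative-pathway ratio falls to 1 to 3, check for clipping even when the classical result passes.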